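A biochemist might reasonably take DNA that clings to the ring protein cohesin through cold salt washes to be fully loaded. But a halfway complex holds on as well. Only a harsher test, a long incubation in warm salt, exposes how much loading is unfinished.

A neurobiologist might similarly take long nerve branches on a fly's flight muscle as healthy. Yet in ageing mutants, branches can persist or extend as their synapses decay. In both cases, an easily met criterion conceals failure at a harder one.

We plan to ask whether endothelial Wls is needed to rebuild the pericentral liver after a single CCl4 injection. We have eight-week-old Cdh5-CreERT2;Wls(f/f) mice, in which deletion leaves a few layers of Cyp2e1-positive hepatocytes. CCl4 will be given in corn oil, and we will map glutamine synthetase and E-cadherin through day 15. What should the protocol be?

The customary approach is to delete first and trust the remaining stain, which repeats both errors:

- **The reassuring sign** is Cyp2e1, corresponding to retained DNA or long branches.
- **The unproven outcome** is hepatocyte death, corresponding to complete loading or intact synapses.
- **The resulting mistake** is to overestimate injury, and then call abnormal zonation failed repair.

Mice deleted two weeks before dosing can show no detectable damage at all. Insufficient CCl4 activation is a possible, untested reason. Such complete protection cannot be assumed elsewhere: some other zonation mutants have lessened or ordinary injury, so always measure injury by genotype.

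Unlike the other two cases, this one needs more than a stricter assay, because an uninjured liver offers no repair to observe. Inject CCl4 on day 0 and follow with three daily tamoxifen doses, in mutants and Cre-only controls alike. Verify comparable ALT/AST rises on day 2 and perivenous F4/80-positive infiltrates on days 3–5. Then map zonation on days 5, 7 and 15, judging each genotype against its own tamoxifen-treated group without CCl4.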